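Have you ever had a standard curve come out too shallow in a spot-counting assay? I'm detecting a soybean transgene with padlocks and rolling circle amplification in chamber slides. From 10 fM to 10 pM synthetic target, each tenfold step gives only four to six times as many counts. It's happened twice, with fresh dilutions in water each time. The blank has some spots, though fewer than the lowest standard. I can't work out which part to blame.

The likeliest culprit is spots merging at the top of the curve, possibly with background lifting the bottom. Your existing data can separate these, so subtract the mean blank and recalculate each step's ratio.

If the ratios worsen as concentration rises, suspect crowding. Look for touching spots and increasing spot size, and check whether total background-corrected fluorescence scales better than counts. If so, shorten amplification, count local maxima, or dilute the high samples. Counting maxima needs one peak per product, so if even isolated products look faint and ragged on streptavidin glass, try 15% PEG 4000 during amplification to make them bright and round. If fluorescence flattens too, capture sites or reagents are limiting, so check the capture coating and keep the padlock around 10 to 100 nM.

If subtraction restores the low steps, it's background. Spots in a no-ligase well suggest debris or detection probe aggregates, so spin the probe and wash more stringently. Ligase-dependent blank spots suggest target contamination or untemplated ligation, so try fresh reagents, then a thermostable ligase.

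If every step remains equally shallow, suspect the dilutions. Tip carryover can flatten a series, and water makes dilute DNA unreliable, although adsorption usually steepens the curve. Use low-binding tubes, fresh tips and TE with 0.05% Tween 20 and about 10 ng/µL of soy-free carrier DNA.

Next time, run threefold steps with triplicate blanks and fixed imaging settings. A reproducibly shallow curve still works for calibration within its range, with standards made in non-transgenic soybean DNA.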